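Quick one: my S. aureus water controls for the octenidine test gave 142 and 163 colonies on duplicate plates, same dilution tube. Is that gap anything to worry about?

No, that gap is ordinary counting variation. Your mean is about 153 colonies, and random sampling alone gives a standard deviation of roughly the square root of that, or about 12. Each plate is within one standard deviation of the mean, before allowing for any pipetting error.

Both are comfortably countable, so average them, convert to CFU per mL using your dilution and plated volume, and use that as the control for the octenidine reduction. The two counts differ by only 0.06 log, which is negligible against a kill of several logs. There's no need to repeat anything.

For future runs, take a closer look when duplicates differ by more than about twice the square root of their sum. Here that limit is 35, and your gap is 21. About one pair in twenty will exceed it by chance, so check mixing and pipetting only if it keeps happening.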